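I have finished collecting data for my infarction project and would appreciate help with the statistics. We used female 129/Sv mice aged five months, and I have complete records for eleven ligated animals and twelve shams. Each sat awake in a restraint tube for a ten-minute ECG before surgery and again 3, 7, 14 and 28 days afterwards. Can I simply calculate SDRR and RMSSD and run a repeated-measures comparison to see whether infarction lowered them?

Yes, the ordinary comparison suits your data. The time to worry is when restrained mice are on a C57BL/6 background, because their variability starts so low that an infarct can pass unnoticed. People in that position should consider C57BL/6 × 129 F1 hybrids, accepting the loss of about half after ligation in return for a three- to fourfold higher baseline that can drop by 60–80%. You used 129/Sv mice, which also have high variability, so carry on as intended.

1. Code the files to hide the treatment. Review the detected beats, and discard noisy stretches and non-sinus beats consistently.

2. For every recording, take the standard deviation of the clean RR intervals to obtain SDRR. Obtain RMSSD as √(mean[(next RR − current RR)²]), using only intervals that were truly adjacent.

3. Plot each mouse's time course, including its presurgical value. Labs have had mixed results with these measurements, so use this routine plot to check your own baselines, and do not presume a particular size of fall.

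4. Take logarithms and run a repeated-measures ANOVA for each index, with surgery as the between-animal factor and time as the within-animal factor. Apply the Greenhouse–Geisser correction. The surgery-by-time interaction tests whether the groups followed different courses.

5. Compare ligated with sham mice at the four postoperative visits, adjusting for multiple comparisons. Back-transform the differences into percentage changes with confidence intervals.

6. Show mean heart rate too, but avoid treating a stable rate as proof of normal autonomic tone. The chronically infarcted heart beats more slowly on its own, which can mask extra sympathetic drive.

7. Account for every operated animal and give causes of death where known, since 129 mice are prone to ventricular rupture. State that your estimates describe those that survived.

You can then take the result at face value, within its confidence limits, whether or not it shows a decline.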